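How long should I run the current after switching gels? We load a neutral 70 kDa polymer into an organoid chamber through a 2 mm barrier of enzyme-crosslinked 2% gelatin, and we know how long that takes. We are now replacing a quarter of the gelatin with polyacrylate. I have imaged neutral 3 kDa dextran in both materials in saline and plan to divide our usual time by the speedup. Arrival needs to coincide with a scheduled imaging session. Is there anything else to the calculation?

Your speedup comes from a molecule over twenty times lighter than your cargo, and these two gels can respond to size in opposite directions. Plain crosslinked gelatin may pass 70 kDa dextran at about half the mobility of 3 kDa, despite being only 2% polymer. With polyacrylate, the larger one may instead move about one and a half times as fast. At matched fields, your cargo could arrive in a third of the time you predict.

Don't just apply that factor, though. It has limited backing, and experience elsewhere is mixed. Check your barriers this way:

1. Test neutral dextrans of 3, 10 and 70 kDa in each material. This is the part that could change your schedule most.
2. Swap the saline for organoid medium, because serum, if you use it, can slow transport substantially.
3. Read the resistance R of each filled channel. At current I and length L, its field is E = IR/L. Expect the blend to have lower resistance.
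4. Time the front under current and then for the same duration without it, in three channels per material at minimum. Correct for diffusion using μ = (v_on − v_off)/E.
5. Graph mobility against size and work out S = μ_70/μ_3 for each gel. Your cargo's mobility ratio is the 3 kDa ratio multiplied by S_new/S_old. The small-dextran ratio is reusable only when the S values agree within error.
6. Estimate the drift time over barrier thickness d as t ≈ d/(μ_70 × E), using the new gel's values, and confirm it before booking the microscope.

A large dextran that outruns a small one deserves a residual-charge check, but don't discard it automatically. Record size-dependent values as tracer transport, since they cannot all be the water's speed. Also watch for climbing resistance during lengthy loading, which may signal polyacrylate loss. Recalibrate if you alter the polymer, density or crosslinking, and account separately for electrophoresis if you ever load something charged.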